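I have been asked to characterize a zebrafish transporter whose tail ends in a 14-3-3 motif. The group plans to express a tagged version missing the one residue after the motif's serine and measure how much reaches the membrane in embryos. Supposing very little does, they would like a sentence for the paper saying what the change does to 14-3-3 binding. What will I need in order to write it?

My first impulse would be to write "abolishes binding", but the embryos can't tell me that. The equivalent deletion in human TASK-3 loses most surface expression while its phosphopeptide binds most isoforms only severalfold to roughly twentyfold more weakly. It is also poorly phosphorylated, and the two defects probably combine. I can't borrow that answer, since the same deletion leaves TASK-1 phosphorylated in cells.

So I need a binding measurement with the phosphate already in place. I'll order labelled parent and deletion phosphopeptides and an unphosphorylated control. Then I'll titrate them side by side by fluorescence polarization, using 10 nM peptide and 1 nM to 100 µM protein. I want several zebrafish isoforms, because testing sigma alone would give the wrong verdict for TASK-3.

I also need to know whether embryos add the phosphate. Parent, deletion and serine-to-alanine extracts will share one Phostag gel, with and without phosphatase, and any shortfall gets its own sentence.

If the deletion peptide binds, I'll write down its fold change in Kd. If only the parent binds, I'll write "no detectable binding" and name the isoforms.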